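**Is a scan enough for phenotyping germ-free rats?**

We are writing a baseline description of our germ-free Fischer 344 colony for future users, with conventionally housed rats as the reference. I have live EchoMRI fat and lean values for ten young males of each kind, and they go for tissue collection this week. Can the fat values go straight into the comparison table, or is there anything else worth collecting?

Collect fat pads and build the table around them. Germ-free rodents have very large caeca, and in mice EchoMRI appears to assign the contents sometimes to water and sometimes to fat. The overstatement can be substantial and is too irregular for a correction factor. Taking caecal mass off body weight does nothing to the false fat signal, while a second scan without the organ can drive conventional animals' readings up.

Work in a pair. The first person weighs the rat, removes and weighs the unemptied caecum, and passes on a coded carcass. The second, kept unaware of housing and caecal size, weighs interscapular brown, inguinal white and visceral white fat, following preset anatomical limits. Tabulate grams per depot and label them an index of adiposity, since they leave out some body fat.

The evidence is limited and comes from mice, so check it in your rats by plotting scanner fat against summed pad weight. Germ-free points that sit higher, or spread more widely, suggest that the caecum is interfering.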